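**Syncytial fragments in HLA-G-selected trophoblasts**

Anti-HLA-G magnetic selection of enzymatically digested first-trimester villi can recover syncytiotrophoblast (STB) fragments along with extravillous trophoblasts (EVTs), even after 70 µm straining and Percoll. The fragments are rich in CGB transcripts, so lysing the whole eluate risks attributing syncytial hormone expression to EVTs. A bulk assay measures everything that a selection retains, whatever marker it targets.

In the digest, the fragments are about 25–80 µm across with 5–15 nuclei, whereas EVTs are smaller and mononucleated. STB can stain weakly with anti-HLA-G, which may explain its capture. Alternatively, that staining may be background, and large, sticky fragments may lodge in the column or bind beads nonspecifically.

Carryover occurs with eight-week human villi digested with trypsin, collagenase and DNase, then selected with Sigma PE-anti-HLA-G and Miltenyi anti-PE beads. Its extent isn't established, and a different digestion or antibody might change it. With any similar preparation, inspect the eluate by default before bulk lysis.

Stain an aliquot with Hoechst and examine about 600 objects, distinguishing syncytia from cell clumps. Finding none puts fragments below about 0.5%, although very abundant STB transcripts still warrant caution. If you find some, compare CGB by qPCR in whole eluate and picked mononucleated cells to see whether they affect your result.

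Do not treat CSH1 or PSG expression as proof of contamination, because EVTs themselves can express CSH1 and several PSG genes.

A workable way to separate the populations is to pick them by size with a pipette under a microscope, then confirm their identity by immunofluorescence or expression. Expect high HLA-G and MMP2 in EVTs and high CGB in STB. Picking suits single-cell work, but its completeness, EVT loss and practicality at bulk scale aren't established. If inspection shows too many fragments to pick, the first thing to try is a strainer of about 20 µm. Recount afterwards to measure both fragment removal and EVT loss.

HLA-G selection needs no added size separation when cells will be profiled individually and identified by expression, or when the starting material is a culture confirmed to lack syncytia. For bulk work on villous digests, keep your protocol and spot-check later preparations if the eluate is free of fragments. Add size separation when they are present and matter to your readout.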